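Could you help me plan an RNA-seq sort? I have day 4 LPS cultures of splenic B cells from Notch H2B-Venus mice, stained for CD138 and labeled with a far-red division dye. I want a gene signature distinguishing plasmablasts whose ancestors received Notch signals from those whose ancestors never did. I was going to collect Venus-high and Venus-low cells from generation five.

That sort could yield a maturation signature, because Venus-low cells become more frequent as CD138 rises, even within one generation. Also, about half of marginal zone cells start dim despite high Hes1, and these appear readier to differentiate.

Sort bright and dim marginal zone founders before stimulation, alongside follicular cells, and measure Hes1 and Dtx1 in each. Culture them separately, then sequence progeny matched for both division and CD138. Do not label dim samples "never signaled." The evidence is correlative and from one mouse line, so first check the CD138 trend in your generation five.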